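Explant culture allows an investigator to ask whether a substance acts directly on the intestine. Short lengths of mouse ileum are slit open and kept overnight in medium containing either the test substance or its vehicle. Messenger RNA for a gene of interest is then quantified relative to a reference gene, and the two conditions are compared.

During incubation, one specimen becomes two as villi separate from the wall. The loose villi sometimes contain the entire measurable response, so extracting only the explant risks a false negative. Centrifuge the medium and rinses (initially 500 × g, five minutes, 4 °C), extract pellet and wall independently, and compare each with its own control. Controls should share the animal and Peyer's patch status, because patch-bearing segments can shed more responsive villi. Few stimuli have been characterized this way, and the responding compartment varies, so test every fraction for each new substance.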